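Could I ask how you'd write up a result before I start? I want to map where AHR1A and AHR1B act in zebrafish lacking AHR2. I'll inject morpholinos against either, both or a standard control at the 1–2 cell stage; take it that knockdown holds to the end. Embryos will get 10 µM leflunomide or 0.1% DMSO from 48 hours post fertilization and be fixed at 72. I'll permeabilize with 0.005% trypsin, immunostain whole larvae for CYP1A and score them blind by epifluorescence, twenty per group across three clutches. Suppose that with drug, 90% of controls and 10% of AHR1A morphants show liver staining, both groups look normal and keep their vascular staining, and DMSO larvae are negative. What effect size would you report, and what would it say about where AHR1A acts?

The obvious reading is that liver induction needs AHR1A and vascular induction doesn't. Liver staining falls from 18 of 20 larvae to 2 of 20, a drop of 80 percentage points, with a 95% interval of roughly 50 to 90.

What could undo that? The liver is small at 72 hours, so I wonder whether the morphants might simply lack hepatocytes to stain. But the liver bud has formed by about 48 hours, and your controls show it is readily scored at 72. You would need it to be missing or badly delayed in nearly every morphant. General morpholino toxicity or delay that severe should show in the larvae, and yours look normal. A selective loss of the liver is a much less likely explanation than a CYP1A-inducing receptor failing to induce CYP1A. The retained vascular signal also shows that drug exposure and staining worked.

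So the first reading holds. I'd report the 80-point reduction, with counts by clutch, and say that without AHR2, leflunomide induces liver CYP1A largely through AHR1A, while vascular induction persists after its knockdown.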